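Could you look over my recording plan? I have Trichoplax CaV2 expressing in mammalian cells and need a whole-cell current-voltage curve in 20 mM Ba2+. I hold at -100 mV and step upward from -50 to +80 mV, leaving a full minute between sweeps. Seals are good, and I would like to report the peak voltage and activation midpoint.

Add a 50 ms prepulse to -200 mV immediately before every test step. This channel's Ba2+ current shrinks with successive pulses, even with your minute at -100 mV. Your later, more positive steps will therefore read too small, probably pulling both the peak and the midpoint negative. The prepulse stops that decay, although nobody knows why.

Before collecting curves, repeat a step to +10 mV with and without the prepulse, and plot peak amplitude against pulse number. The prepulsed series should be flat. Watch the leak, because -200 mV can stress seals.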